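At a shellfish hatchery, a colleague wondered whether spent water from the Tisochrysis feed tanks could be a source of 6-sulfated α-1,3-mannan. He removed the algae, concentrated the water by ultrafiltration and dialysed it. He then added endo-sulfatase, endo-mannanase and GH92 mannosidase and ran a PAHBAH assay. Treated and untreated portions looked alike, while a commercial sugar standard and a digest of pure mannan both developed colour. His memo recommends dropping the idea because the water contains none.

The memo should say "inconclusive." His positive control proves that the enzymes work in buffer, but says nothing about their activity among everything else the membrane retained. Diatom exudate can suppress them entirely until the mannan is enriched, possibly because other sulfated glycans bind them. That explanation is unconfirmed, and it should not be assumed to hold for this haptophyte. He can test it by comparing a mannan spike in his concentrate with one in buffer.

For an answer the hatchery can use, he should proceed as follows.

1. Fractionate filtered tank water by anion exchange. About 200 mL may serve for a strong producer, and a weak one needs more. A 1.35 M NaCl wash followed by 2.5 M elution is the starting point, but those values come from a diatom. Collect several salt steps, identify the mannose-rich ones by acid hydrolysis, and desalt them.

2. Incubate that material with an excess of all three enzymes, 0.01–0.1 mg/mL, in 10 mM MOPS at pH 7.5 plus 0.5 M NaCl and calcium-supplying sea salts. Keep an undigested portion.

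3. Stay with PAHBAH, which was a sound choice. The digest contains mainly mannose-6-sulfate, so a mannose kit would work only after treatment with a second, exo-acting sulfatase.

4. Deduct the undigested reading and convert the remainder to mass using a curve of digested pure mannan. Measure column recovery with a known quantity, anticipating around four-fifths. Tank concentration equals the mass in the entire eluate ÷ (recovered fraction × volume of tank water processed). Treat the figure as provisional, since quantification is not established for this alga.

5. If the result is still blank, repeat the spike comparison on the purified fraction. A shortfall relative to buffer calls for more cleanup.

With good spike recovery, he may report this particular mannan as not detected. The alga could still release mannans of another structure.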